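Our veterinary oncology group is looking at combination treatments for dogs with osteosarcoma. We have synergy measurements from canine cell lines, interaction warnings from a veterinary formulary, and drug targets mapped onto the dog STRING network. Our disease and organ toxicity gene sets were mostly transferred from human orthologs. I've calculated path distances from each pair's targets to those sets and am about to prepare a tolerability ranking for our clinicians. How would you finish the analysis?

A ranking made straight from those distances could mark your most promising combinations as the least tolerable. On human networks, synergistic anticancer pairs free of warnings tend to fall closer to toxicity genes, as well as disease genes, than antagonistic pairs with warnings. Whether dogs follow that pattern is unknown, so plot both distances for those two groups. Add unrelated gene sets and random targets of matching number and degree to see whether some pairs are just near everything. Even adjusted distances may not track harm.

Next, measure which genes each combination reaches preferentially. Filter the canine network to edges scoring above 400, and normalize its adjacency matrix to give W. Let p₀ assign equal probability to every target of either drug. Update p ← 0.5Wp + 0.5p₀ until it stops changing.

Order all non-target genes by probability. Retain those ahead of the elbow, meaning the point most distant from the straight line through the first and last values. Submit this ranking to positive-tailed, preranked enrichment, keeping osteosarcoma and toxicity sets separate and requiring 5–500 genes per set after ortholog mapping.

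Compare normalized enrichment scores between groups by rank-sum tests, allowing for either direction. The human pattern suggests more disease enrichment among synergistic pairs and more general and liver toxicity enrichment among adverse ones. Cardiac and neurological sets can keep pointing the wrong way, so check their overlap with osteosarcoma genes.

If the pattern holds, select correctly oriented sets and tune cutoffs for balanced accuracy inside training folds. A disease set contributes +1 above its cutoff and −1 below, and a toxicity set contributes the opposite. Average within and then between categories, treating positive results as promising.

Before sharing anything, count how many held-out adverse pairs the rule catches. Your labels mix synergy with safety, so present the list as research priorities that cannot establish tolerability in a patient.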